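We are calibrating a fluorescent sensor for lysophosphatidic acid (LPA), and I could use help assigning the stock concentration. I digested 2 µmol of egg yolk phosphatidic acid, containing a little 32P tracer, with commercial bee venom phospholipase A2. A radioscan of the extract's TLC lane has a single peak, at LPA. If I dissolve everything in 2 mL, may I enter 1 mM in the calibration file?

Isolate the LPA by preparative TLC and measure it by phosphate assay before entering any concentration. Your enzyme may also dephosphorylate LPA, leaving nonradioactive monoglyceride in the extract and radioactive phosphate in the wash. The scan would look just as clean, although your calibrant would be weaker than 1 mM and contain an extra lipid. How much typically forms is unknown. Check the material before and after purification by running it beside monoglyceride in hexane/diethyl ether/acetic acid (60:40:1) and staining with primuline.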